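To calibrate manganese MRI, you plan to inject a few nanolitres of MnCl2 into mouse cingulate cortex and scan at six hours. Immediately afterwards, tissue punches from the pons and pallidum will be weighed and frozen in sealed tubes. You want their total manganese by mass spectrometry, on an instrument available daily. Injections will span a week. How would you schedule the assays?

Model answer: Measuring long after a stimulus invites error if the system keeps changing meanwhile. A weak T cell receptor, for example, can match a strong one overnight as their activation marker levels off. In living mice, the distant locus coeruleus enhances by six hours and then dims, probably as supply dwindles, while the nearer pallidum gains.

Those changes require manganese to enter or leave a region. Neither can happen in an isolated, sealed punch, so each retains its six-hour content.

Use an ordinary single batch once collection is complete. Digest each whole punch, run the usual blanks and standards, and compare manganese per unit tissue mass with that animal's six-hour enhancement.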